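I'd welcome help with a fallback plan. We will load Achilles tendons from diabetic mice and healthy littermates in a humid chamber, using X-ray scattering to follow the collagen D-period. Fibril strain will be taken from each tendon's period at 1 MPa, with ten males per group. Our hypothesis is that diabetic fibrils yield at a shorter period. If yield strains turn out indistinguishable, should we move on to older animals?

Consider first that the disease has access to both ends of your measurement. When a value and its reference fall together, the relative figure can sit still. Yeast geneticists risk this when scoring DNA repair against a control plasmid: if a mutation reduces colonies from the control too, a real defect can vanish from the ratio.

For you, the period at yield is the repair count, and the starting period, D₀, is the control. If diabetes lowered both, you could abandon a correct hypothesis.

In rat-tail tendon, glycation with methylglyoxal can shorten D₀ by 1–2 nm, comparable to the entire native extension to yield, so strain confuses where fibrils start with where they finish. That is at concentrations far above physiological ones, and your mice may show little shift. Before ageing another cohort, compare D₀ between groups, weighing any difference against healthy extension to yield. If it is appreciable, test your hypothesis on absolute D at a 0.2% offset yield point, give stiffness in MPa/nm, and treat percentage strain as supporting information.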